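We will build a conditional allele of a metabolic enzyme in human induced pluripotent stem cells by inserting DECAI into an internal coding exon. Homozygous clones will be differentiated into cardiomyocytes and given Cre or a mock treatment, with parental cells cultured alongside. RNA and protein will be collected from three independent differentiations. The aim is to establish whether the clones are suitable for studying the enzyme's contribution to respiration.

**Rationale.** An artificial intron's donor can join the next native exon, deleting the host exon's downstream segment, here called B. At an affected mouse locus, this involves a minority of transcripts before Cre and effectively all afterwards. The inserted donor may win out over the native one, or the cassette's branch point and acceptor may define B poorly; very long neighbouring introns could play an additional part. DECAI can also skip after Cre, but reports vary by laboratory, and some artificial introns appear harmless in untreated human cells. We will therefore test our clones directly.

**Steps.**

1. Even if splice predictions are reassuring, we will select a site where B's length is not a multiple of three and its omission creates an early stop. This is intended to inactivate any skipped product and will not stop it from forming.
2. Our primary measurement will be qPCR across the junction of B and the next exon in parental, mock-treated and Cre-treated cardiomyocytes. A distant junction will be run in parallel. Alone, it would count shortened transcripts as intact.
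3. For each assay, ΔCt will be target Ct minus reference Ct, and ΔΔCt will be sample ΔCt minus mean parental ΔCt. We will report 100 × 2^(−ΔΔCt) as percent of parental expression.
4. We will run RT-PCR from the preceding exon to at least two downstream exons and sequence all products, including faint ones. Skipping subtracts B's length, while retention adds cassette sequence. Finding the intended remnant will not be taken to exclude skipping.
5. We will assess protein loss by immunoblot.

**Decision.** Clones will proceed if they splice normally and match parental B-junction levels before Cre, then show only retention and lose the protein. Skipping before Cre will require both parental and mock-treated controls in every respiration assay. If a skipped product leaves potentially functional protein, we will try another site.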